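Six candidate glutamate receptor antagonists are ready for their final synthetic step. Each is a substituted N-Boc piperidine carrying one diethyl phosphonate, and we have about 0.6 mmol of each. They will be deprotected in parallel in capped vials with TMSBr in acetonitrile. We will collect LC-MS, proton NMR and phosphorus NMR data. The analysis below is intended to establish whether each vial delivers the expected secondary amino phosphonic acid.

Conditions will be chosen to prevent N-ethylation, since routine desalting is unlikely to remove that impurity. Each vial generates two equivalents of ethyl bromide alongside an unprotected piperidine, and the two can react at ambient temperature even with no base present.

Every reaction will therefore contain both 3-mercaptopropyl silica (3.5 equivalents of thiol) and triethylamine (3.5 equivalents) before eight equivalents of TMSBr are added at 0 °C under nitrogen. Triethylamine will never be used alone, as it could promote alkylation. These amounts are not optimized, so a 0.10 mmol portion will go first, using 0.25 g of silica loaded at 1.4 mmol/g.

Quenched samples will be followed by LC-MS, allowing roughly half a day to two days at room temperature. Finished mixtures will be filtered, concentrated, hydrolyzed in aqueous methanol and desalted along with the silica washings.

Purity will be judged only after desalting, because triethylammonium resembles an N-ethyl group by NMR. Any component at the target mass plus 28 will be assigned from its methylene signal. A shift near 3.9 ppm indicates monoester and calls for further cleavage. A shift near 3.2 ppm indicates N-ethylation and calls for a shorter repeat with extra thiol.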